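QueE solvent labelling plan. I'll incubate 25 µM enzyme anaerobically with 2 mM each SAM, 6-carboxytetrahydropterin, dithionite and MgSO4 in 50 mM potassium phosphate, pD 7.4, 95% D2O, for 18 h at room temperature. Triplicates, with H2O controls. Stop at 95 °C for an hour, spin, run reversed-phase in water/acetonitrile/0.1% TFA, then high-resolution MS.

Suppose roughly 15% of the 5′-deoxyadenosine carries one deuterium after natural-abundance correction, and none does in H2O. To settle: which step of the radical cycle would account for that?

A molecule of 5′-deoxyadenosine forms when the 5′-deoxyadenosyl radical takes hydrogen from substrate C6. That hydrogen is carbon-bound protium, and in productive turnover the rearranged radical takes a hydrogen back, allowing SAM to regenerate. Solvent deuterium has no obligatory route in. It could enter through abortive cleavage with quenching at an exchangeable site, which is plausible with dithionite, but intact mass cannot show where the label sits.

Once released, the nucleoside waits in D2O for up to 18 hours. Its adenine C8 hydrogen can exchange through transient protonation at N7, while C2 is far slower. At room temperature and neutral pD, this should contribute roughly a percent or less, well short of 15%.

The molecule then spends an hour at 95 °C, still in 95% D2O. At that temperature the C8 exchange half-life falls to roughly hours, so labelling of ten to several tens of percent is expected, enough to explain the whole signal. After cooling, its N-bound and O-bound deuterons wash out on the column, but the C8 deuteron survives. The H2O control stays unlabelled whichever route operates, so it cannot distinguish them.

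No radical step can therefore be assigned, and the likeliest source of the 15% is non-enzymatic C8 exchange during the heat stop. The reaction should instead be stopped with cold acid or ultrafiltration, and authentic 5′-deoxyadenosine should be taken through the original D2O procedure without enzyme. MS/MS of the labelled ion at m/z 253 will locate the deuterium: after allowing for carbon-13, base labelling shifts the adenine fragment from 136 to 137, whereas sugar labelling leaves it at 136. Only enzyme-dependent sugar labelling would justify a radical explanation.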